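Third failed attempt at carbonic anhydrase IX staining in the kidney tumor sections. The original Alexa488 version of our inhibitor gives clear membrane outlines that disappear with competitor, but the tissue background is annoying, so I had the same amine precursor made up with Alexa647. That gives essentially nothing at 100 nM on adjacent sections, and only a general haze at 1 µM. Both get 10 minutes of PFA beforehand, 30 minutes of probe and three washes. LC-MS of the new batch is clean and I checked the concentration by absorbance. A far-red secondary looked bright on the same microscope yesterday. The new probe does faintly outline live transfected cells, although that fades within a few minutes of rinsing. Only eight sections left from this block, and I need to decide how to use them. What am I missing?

The dye swap has probably weakened binding. The dye acts as part of the ligand, and Alexa647 is a larger, more charged cyanine, whereas Alexa488 is a rhodamine. Fading within minutes on live cells suggests three washes would strip it, and PFA may weaken binding further.

Spend no sections yet. Compare both probes on live and identically fixed transfected cells, with and without competitor, imaging before and after rinsing. Check fresh fields to exclude bleaching.

If specific Alexa647 binding survives fixation, try two sections at 100 to 300 nM, one with competitor, imaged in the probe solution and after one brief, ice-cold rinse.

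More likely, you'll need that pair for Alexa488 with spectral unmixing or an aqueous autofluorescence quencher, tested on spare kidney first. Keep six for whichever works. For a redder conjugate, try Alexa568, another rhodamine, checking potency and tissue contrast first, since neither is guaranteed. If far-red is essential, use a validated CAIX antibody, such as M75 for human tissue, with your bright secondary.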